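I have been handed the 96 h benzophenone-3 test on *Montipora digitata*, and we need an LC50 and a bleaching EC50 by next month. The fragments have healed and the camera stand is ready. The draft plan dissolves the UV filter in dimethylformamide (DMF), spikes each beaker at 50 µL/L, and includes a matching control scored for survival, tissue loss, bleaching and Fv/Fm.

Would that control tell me if the DMF were bothering the coral? Probably not. This species can throw out its mesenterial filaments, its digestive threads, at a few tens of microlitres per litre, yet look fine on all four planned measures at well over a thousand. Being at half the customary limit gives me little comfort.

I'll drop the DMF. Excess benzophenone-3 goes into a glass bottle of seawater to stir for at least 48 h at test temperature. After at least an hour's settling, I'll take the central 80% by glass pipette, clear of particles. That is my strongest possible treatment, and seawater dilutions supply the rest.

I'll renew at 48 h and analyse new and old water, renewing more often if losses exceed 20%. If 100 × measured/nominal falls outside 80–120%, I'll report mean measured concentrations.

Should DMF prove necessary, I'll hold it near 6 µL/L or lower throughout. That figure rests on one clone in one laboratory, so I'd still compare filament ejection and deep polyp retraction between solvent and seawater controls under the stereomicroscope.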